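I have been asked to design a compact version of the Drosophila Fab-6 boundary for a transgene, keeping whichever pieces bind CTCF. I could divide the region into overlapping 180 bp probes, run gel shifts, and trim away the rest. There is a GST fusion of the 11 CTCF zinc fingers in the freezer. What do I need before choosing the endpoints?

That freezer stock contains only the fingers, and Fab-6 lies in the Bithorax complex. Some sites there escape the finger fusion although an equal mass of full-length GST-CTCF binds them. I could trim off something I meant to keep, so a fingers-only blank cannot justify a cut.

I'll test every piece with 0.2 μg of full-length fusion, alongside known-site, unrelated-probe and GST controls. That maps binding in vitro, and chromatin immunoprecipitation will address occupancy in flies. My endpoints will enclose every piece that the complete protein shifts.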